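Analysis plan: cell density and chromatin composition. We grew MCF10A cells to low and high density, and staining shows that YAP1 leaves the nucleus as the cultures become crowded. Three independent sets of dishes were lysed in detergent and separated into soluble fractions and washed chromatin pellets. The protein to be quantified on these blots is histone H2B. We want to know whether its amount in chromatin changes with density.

We will blot the existing fractions without additional treatment.

Extraction becomes a concern with weakly or indirectly bound regulators. Ordinary fractionation can track YAP1 between nucleus and cytoplasm, but YAP1 can also escape during lysis and washing. If it blotted as soluble despite nuclear staining, or if we needed its chromatin association through harsh washes, we would first treat intact cells with the cleavable crosslinker DSP. That keeps YAP1 with chromatin while 6 M guanidine removes most background protein. Labs see different degrees of loss for unknown reasons, so any later YAP1 blots must be checked against immunofluorescence.

Our target, however, is H2B. DNA wraps around this core histone, which remains bound through ordinary washes without crosslinking.

We will load equal cell equivalents, probe both fractions for H2B, and confirm that actin is depleted from the pellets. Using exposures in the linear range, we will calculate the dense-to-sparse ratio of pellet H2B for each replicate and report all three ratios. Histone recovery will support no claim about YAP1 retention.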